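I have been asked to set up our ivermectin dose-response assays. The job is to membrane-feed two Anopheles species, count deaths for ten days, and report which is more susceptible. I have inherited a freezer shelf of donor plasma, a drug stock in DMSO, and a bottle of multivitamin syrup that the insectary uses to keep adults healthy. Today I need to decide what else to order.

First I need a supply of fresh whole blood. The plasma is tempting, but it understates killing in An. dirus and overstates it in An. minimus at the same drug concentration. That could distort the very comparison I am making, while my drug-free controls looked normal. The reversal is unexplained, so I cannot reason my way to a correction from protein binding. Freezing whole blood will not help either, because few females will take it.

Next I must limit the syrup. I will offer 5% multivitamin syrup with 5% sucrose for the first 48 hours of adult life, then 10% sucrose, then water for 16–20 hours before feeding at 5–7 days old. Engorged females go back on plain sucrose. Leaving vitamins in until the fast can make a species look considerably more tolerant, while a short course seems to reduce background deaths with little of that effect.

That survival benefit is uncertain. I will keep part of each first cohort on sucrose alone and compare both baseline mortality and LC50.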